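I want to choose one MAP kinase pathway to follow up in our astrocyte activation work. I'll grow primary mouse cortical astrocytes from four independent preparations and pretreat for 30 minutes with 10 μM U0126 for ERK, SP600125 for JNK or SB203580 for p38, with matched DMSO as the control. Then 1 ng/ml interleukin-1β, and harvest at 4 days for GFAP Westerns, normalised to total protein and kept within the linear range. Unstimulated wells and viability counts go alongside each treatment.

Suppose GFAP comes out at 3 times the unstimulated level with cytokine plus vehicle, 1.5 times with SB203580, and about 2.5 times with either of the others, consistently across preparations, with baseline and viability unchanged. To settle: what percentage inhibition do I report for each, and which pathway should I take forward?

The inhibitors are being tested against the cytokine-induced increase, so the unstimulated level must be subtracted. Vehicle gives an increase of 3 − 1 = 2 units. SB203580 leaves 0.5 units, and each of the others leaves 1.5. Unchanged baseline and viability argue against general suppression or toxicity.

Cross-talk could blur the attribution, because blocking one MAP kinase can shift the others. For SB203580 to be acting mainly through ERK or JNK, however, it would have to suppress them more effectively than their own inhibitors do. Even their two partial effects added together fall short of its effect, so this is unlikely to reverse the ranking. Off-target activity at 10 μM, particularly for SP600125, limits mechanistic claims but is unlikely to overturn a threefold difference when choosing a lead.

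Report 75% inhibition of the induced GFAP increase for SB203580 and about 25% each for U0126 and SP600125, calculated within each preparation and then summarised. These are effects of the compounds and need not sum to 100%. Take p38 forward, beginning with an SB203580 dose response, a phospho-MAPKAPK2 readout, and confirmation using an unrelated p38 inhibitor or p38α knockdown.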